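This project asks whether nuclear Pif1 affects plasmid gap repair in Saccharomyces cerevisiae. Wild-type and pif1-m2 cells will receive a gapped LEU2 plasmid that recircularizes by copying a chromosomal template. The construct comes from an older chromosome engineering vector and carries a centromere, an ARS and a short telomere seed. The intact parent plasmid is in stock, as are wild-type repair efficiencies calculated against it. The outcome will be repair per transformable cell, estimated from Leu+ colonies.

**Denominator.** Competence will be measured in both strains with a LEU2 CEN/ARS plasmid lacking telomeric sequence. The intact parent needs no repair, but a seed-bearing circle can yield no pif1-m2 transformants. Dividing by its count could leave efficiency undefined or conceal a defect.

**Pilot.** The evidence comes from one fragmentation vector in S288C, and the mechanism is untested. We will therefore transform both strains with both circles, plating the whole mixture of pif1-m2 with the parent. If the parent selectively fails in the mutant, we will rebuild the repair substrate without its seed, because the repaired product would also be a seed-bearing circle.

**Calculation.** Portions of each competent preparation will receive 100 ng of gapped DNA or seed-free control. After inspecting raw control counts, we will calculate:

Efficiency = (gapped-DNA colonies / fraction plated) ÷ (control colonies / fraction plated).

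**Comparison.** Wild type will be measured afresh alongside the mutant in at least three independent experiments. Archived values will be excluded, since changing the control plasmid can shift every ratio.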